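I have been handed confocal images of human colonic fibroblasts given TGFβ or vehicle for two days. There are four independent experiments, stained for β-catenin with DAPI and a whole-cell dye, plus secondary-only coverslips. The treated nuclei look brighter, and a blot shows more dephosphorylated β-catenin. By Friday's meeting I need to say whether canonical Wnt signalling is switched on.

TGFβ can raise β-catenin throughout a fibroblast, nuclear and dephosphorylated pools included, without activating Wnt transcription. So I need each cell's nuclear mean divided by its cytoplasmic mean, after subtracting secondary-only background from both. I'll compare with vehicle within each experiment.

I also want an APC knockdown control, which should lift this ratio. If TGFβ brightens both compartments while the ratio holds or dips, I'll report accumulation without nuclear enrichment. Labs disagree about this response, so I'll check AXIN2 expression in our cells before concluding.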